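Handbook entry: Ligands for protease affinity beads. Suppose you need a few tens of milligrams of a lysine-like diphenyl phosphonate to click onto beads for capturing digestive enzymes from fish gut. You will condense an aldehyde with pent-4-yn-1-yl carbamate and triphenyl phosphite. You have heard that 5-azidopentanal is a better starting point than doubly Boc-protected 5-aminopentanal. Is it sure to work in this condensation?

Yes. Expect about 60–70%, whereas the double-Boc aldehyde yields 5% at most.

1. Prepare a small, undistilled batch of 5-azidopentanal behind a shield, because it can explode. Wash out inorganic azide before using dichloromethane, acid or copper, to avoid hazardous by-products.
2. Combine the three components with catalytic copper(II) triflate in dichloromethane for 16 hours at room temperature to build the phosphonate.
3. Unmask a sample with polymer-supported triphenylphosphine in THF for 72 hours, adding water to hydrolyse the iminophosphorane.
4. Confirm that the alkyne and both esters remain, since the ligand needs them, then reduce the rest.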